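Every condition that stands between an event and its signal is another way to lose a true positive.

Take a fruit fly engineered so that neurons turn red when a piece of DNA flips. The cell must also express the red protein. When the reporter lies within certain genes, some neurons stay dark, possibly because they have shut down that region. Counting red cells could therefore undercount flips.

Or take a food laboratory that detects bacterial genes by amplifying them beside a pH dye. Making DNA isn't sufficient, because the mixture must also acidify past the dye's turning point. Weak positives can fail that second hurdle. The chemistry has nothing in common with the fly's, but both errors would run towards zero.

Now try a problem.

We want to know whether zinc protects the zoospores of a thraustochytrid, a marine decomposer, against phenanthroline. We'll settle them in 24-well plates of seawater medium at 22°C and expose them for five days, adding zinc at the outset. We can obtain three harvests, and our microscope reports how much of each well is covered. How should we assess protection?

What stands between the event and the signal here? The event is survival, our equivalent of flipped or amplified DNA. The additional condition is growth, which the chelator may forbid even to a living cell. Read coverage only during exposure and we could call zinc useless when it had saved many spores. The geneticist can examine the DNA directly. Our simplest course is to make growth possible again.

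We know that metal can keep a chytrid's zoospores viable but stationary in this chelator. Thraustochytrids are unrelated, so we must check. Try 4, 20 and 100 µM phenanthroline, with and without 100 µM ZnCl₂, plus zinc-only and solvent wells. Image on day five, give all wells plain seawater medium, confirm that the cells stayed put, and image about four days later. If protection was hidden, the combined wells should now pull ahead of chelator-only wells that had exactly the same handling.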